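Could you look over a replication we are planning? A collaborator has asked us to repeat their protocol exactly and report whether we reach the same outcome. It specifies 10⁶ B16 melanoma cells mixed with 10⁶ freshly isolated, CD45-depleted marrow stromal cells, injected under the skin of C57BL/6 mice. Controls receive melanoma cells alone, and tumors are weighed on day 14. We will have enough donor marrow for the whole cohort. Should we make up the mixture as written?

Yes, use equal numbers. The ratio would deserve a second look if you were asking whether these cells can suppress growth at all. With B16 under mouse skin, one fresh stromal cell per ten tumor cells reduces growth, equal numbers reduce it only slightly, and two per tumor cell give growth like that of controls. For that question, you would start near one per ten and answer a high-dose null by lowering the stroma.

Your job, however, is an exact replication, and a different ratio would no longer test the same protocol. Prepare the cells as specified, inject 10⁶ of each type, run the melanoma-only group concurrently, and weigh on day 14. Report the outcome as applying to that mixture.

Results on stromal dose differ between labs, so check the pattern separately before making any broader claim about the cells. Hold the tumor dose constant, compare ratios of 0.1 and 2 with tumor-only controls, and see whether the 0.1 tumors are smallest at two weeks. For the replication itself, follow your collaborator's protocol to the letter.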